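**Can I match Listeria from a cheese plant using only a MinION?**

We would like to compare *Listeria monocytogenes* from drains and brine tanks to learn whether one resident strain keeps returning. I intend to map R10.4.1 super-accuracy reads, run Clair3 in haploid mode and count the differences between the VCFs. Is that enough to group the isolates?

**Best answer:** Add a second caller before you count an absent VCF entry as a match. In *Klebsiella pneumoniae* ST323, Clair3 calls some well-supported SNPs heterozygous, and `--haploid_precise` quietly throws them away. Some lineages escape this, and its reach is unsettled, so for *Listeria* I would start as follows.

Map at roughly 100×. Put a few alignments through BCFtools and through Clair3 with the option on and off. Find positions that BCFtools passes but Clair3 calls heterozygous, and look at their coverage, mapping quality and strand counts.

Should real SNPs be missing, first try combining both callers' sites across all isolates and recounting the bases in each. Accept variants that dominate both strands with ordinary coverage and unique mapping, and mask doubtful ones as N.

Whether mapping or assembly does better depends on the organism, so send several isolates for Illumina sequencing and test both against it. Use mapping if it holds up, and check any marginal drain-to-tank match with polished assemblies before reporting it.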